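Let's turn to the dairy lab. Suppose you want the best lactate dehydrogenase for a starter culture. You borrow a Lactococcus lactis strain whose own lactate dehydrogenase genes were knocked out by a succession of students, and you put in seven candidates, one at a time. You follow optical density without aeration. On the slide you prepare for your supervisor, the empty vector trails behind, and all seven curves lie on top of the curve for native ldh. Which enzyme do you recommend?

A strain engineer would notice that your slide has no wild type. Every curve comes from one much-edited background, and if that background is sick, good and poor enzymes get stuck at the same speed. So grow the original parent beside your controls, in the same broth. Plot log OD against time and compare the exponential slopes. Does native ldh get you most of the way back? If it comes nowhere close, remake just the needed knockouts in a healthy parent, check the rescue again, and only then rank all seven.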